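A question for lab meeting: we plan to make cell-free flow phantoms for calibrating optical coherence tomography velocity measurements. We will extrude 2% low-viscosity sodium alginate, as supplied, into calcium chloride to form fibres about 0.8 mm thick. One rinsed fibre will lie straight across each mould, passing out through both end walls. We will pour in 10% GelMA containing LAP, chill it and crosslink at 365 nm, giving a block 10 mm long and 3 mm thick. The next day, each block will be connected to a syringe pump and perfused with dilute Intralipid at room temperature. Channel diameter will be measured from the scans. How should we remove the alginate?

Each fibre is straight, 0.8 mm thick and exposed at both ends of a block only 10 mm long. There are no cells to protect, and a night is available before perfusion. Unmodified alginate is held together by calcium and has no methacrylate groups, so the light should not bond it covalently to the GelMA.

Pulling the fibre out is possible in this geometry, but a soft, low-viscosity alginate gel could snap or score the wall. Chelation avoids that load, and the covalent GelMA network does not need calcium. Access should be easy because EDTA can enter through the block faces as well as the ends. With only about a millimetre of gel above and below the fibre, I expect diffusion to take hours.

The liberated alginate chains will mostly remain in the channel, since they diffuse poorly through the surrounding gel. That should be harmless, because a few microlitres of low-viscosity solution can be flushed from a short, open lumen.

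GelMA might penetrate the fibre before curing and leave a crosslinked residue. However, its chains are large and chilling soon immobilizes them, so I would expect a thin skin at the wall rather than a plug. Swelling could also change the bore, but the diameter is being measured from the scans. Residual calcium could destabilize Intralipid, although chelation and rinsing should remove it. Incomplete curing seems unlikely through just 3 mm of clear gel containing LAP. None of these concerns justifies an enzyme or a different template.

I would trim the fibre ends flush and soak each demoulded block overnight in about 20 mL of 50 mM EDTA at pH 7.5 to 8, rocking at room temperature, then gently flush the channel with calcium-free buffer. As a precaution, let the blocks equilibrate in the perfusion diluent for a couple of hours so that their dimensions settle. As a check, scan the full length of the first channel with Intralipid flowing to confirm that it fills evenly. I am confident this will give clear channels.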